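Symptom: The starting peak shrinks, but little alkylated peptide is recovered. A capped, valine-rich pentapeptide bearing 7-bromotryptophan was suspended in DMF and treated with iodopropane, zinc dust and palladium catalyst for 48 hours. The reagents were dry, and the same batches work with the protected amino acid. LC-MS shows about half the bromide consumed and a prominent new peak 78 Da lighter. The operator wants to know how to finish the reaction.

Calling this half complete would count a side reaction as progress, because the lighter peak is debrominated peptide. Poor dissolution in DMF is the likely culprit, and more heat or reagent is unlikely to help. Restart with fresh peptide dissolved in anhydrous, argon-degassed DMF/DMSO (3:2). Keep DMSO the smaller component, as it generally performs worse alone. The blend is unproven for the less reactive 7-bromo isomer, so test it alongside 3:1 on a small scale. Choose by product area at 220 nm, integrating bromide and debrominated peptide separately.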